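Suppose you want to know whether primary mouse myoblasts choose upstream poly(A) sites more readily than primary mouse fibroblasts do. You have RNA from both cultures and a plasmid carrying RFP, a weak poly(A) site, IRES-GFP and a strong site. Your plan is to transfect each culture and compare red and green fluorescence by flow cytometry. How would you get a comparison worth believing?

Start with the RNA, because it is your yardstick. Measure short and long isoforms of several endogenous genes by RT-qPCR.

Here is why. In the human cancer lines HepG2 and HeLa, a transiently transfected reporter shrinks the real difference between the cells, and integrating it with piggyBac gives a clearer gap in the endogenous direction. Perhaps plasmids differ from chromosomes in chromatin or elongation rate, or perhaps transfection stress and surplus copies swamp the processing machinery, with neither account ahead of the other.

Primary mouse cells are a long way from those lines, so check for the effect before spending effort on stable pools. Transfect the reporter, and a control without the upstream site, at your usual dose and at one tenth of it. Calculate log2(RFP/GFP) in live cells showing both colours. Higher values mean more upstream cleavage.

Keep a dose only if it clearly separates myoblasts from fibroblasts the way their RNA does. A faint trend is not enough. If neither dose passes, try integration, and if that fails too, answer the question from endogenous RNA.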